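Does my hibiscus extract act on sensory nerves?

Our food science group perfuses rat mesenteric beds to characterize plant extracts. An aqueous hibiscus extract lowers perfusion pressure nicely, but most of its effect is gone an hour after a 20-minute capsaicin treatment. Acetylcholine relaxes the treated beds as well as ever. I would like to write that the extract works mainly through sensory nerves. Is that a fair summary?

So far you can only call it capsaicin-sensitive. An extract that stimulates endothelial nitric oxide (NO) could behave identically, because the CGRP that capsaicin discharges from nerves can shut down nearly all stimulated NO synthesis by one hour. Acetylcholine misses this, as it then relaxes the bed through replacement prostanoids and hyperpolarization.

Remove both routes and see what remains. In spare beds, run 10 µM indomethacin for 15 minutes and leave it on, contract with 70 mM KCl in place of equimolar sodium, and apply 100 nM acetylcholine for one minute. Do this before capsaicin and an hour after, alongside vehicle beds. A shrinking response, despite normal relaxation to two minutes of 300 nM SNAP, reveals endothelial NO loss. The evidence comes from a single laboratory, so your own check matters.

Next, retest the extract at equal phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. If vehicle beds still relax more than capsaicin beds under both drugs, nerves probably contribute. Otherwise, NO loss could explain your result, though nerves might lie upstream of NO.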